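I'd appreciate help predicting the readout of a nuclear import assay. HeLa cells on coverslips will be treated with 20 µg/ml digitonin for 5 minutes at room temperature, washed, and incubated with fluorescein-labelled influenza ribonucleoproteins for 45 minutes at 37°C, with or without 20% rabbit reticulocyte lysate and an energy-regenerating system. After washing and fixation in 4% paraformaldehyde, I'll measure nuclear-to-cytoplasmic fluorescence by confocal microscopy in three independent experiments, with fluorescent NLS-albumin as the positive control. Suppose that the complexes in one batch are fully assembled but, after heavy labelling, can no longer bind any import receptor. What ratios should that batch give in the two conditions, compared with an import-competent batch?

I first ask whether these particles have any way in without a receptor. An assembled ribonucleoprotein is a rod of several megadaltons, roughly 10 to 15 nm wide, whereas passive passage through nuclear pores becomes slow above a few tens of kilodaltons. Lysate and energy cannot help a particle that binds no receptor.

Could digitonin open the nuclear envelope and let it leak in? That would require large holes in a good share of the nuclei. Digitonin acts on cholesterol-rich membranes, the envelope is cholesterol-poor, and 20 µg/ml for five minutes is mild even at room temperature. I would expect only an occasional damaged nucleus, and widespread leakage would show up as NLS-albumin entering without lysate.

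I also wonder about heavily labelled particles sticking to cytoplasmic remnants or the nuclear surface. That could shift the exact ratio, but confocal sections through the nuclear interior, excluding the rim, will keep it from looking like import. Because washing removes unbound cargo, both compartments may be dim, so background subtraction matters.

I therefore predict dark nuclei and a low ratio for the defective batch, below one and essentially the same with or without lysate and energy. As a rough guess it might be 0.1 to 0.5, depending on background and cytoplasmic sticking. The competent batch should be similarly low without lysate and energy, perhaps with some rim staining, but should rise clearly with them, probably above one. NLS-albumin should show the same dependence, confirming that the import system works.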